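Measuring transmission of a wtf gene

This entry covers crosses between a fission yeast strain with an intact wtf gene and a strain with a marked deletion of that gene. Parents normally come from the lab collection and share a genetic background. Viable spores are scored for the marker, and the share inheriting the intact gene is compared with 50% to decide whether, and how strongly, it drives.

1. Rank paralogs by protein similarity to the target's poison, favoring antidote-only genes and retaining imperfect matches. Gene conversion in routine crosses can turn these into suppressors that weaken or conceal drive. The rate is unknown, so pedigree is no guarantee.
2. Before mating, sequence the candidates and target locus in both actual parents. This is the essential step. Use unique flanking primers and full-length Sanger reads, because gels miss substitutions and short reads can be assigned to the wrong copy.
3. Align each allele with its reference, the other parent and the driver. Inspect the last exon, repeat counts and C terminus, because small changes can determine rescue.
4. Replace a suspect stock with a verified one, or delete the locus in both parents. Compare crosses with and without the suspect, because sequence alone cannot establish suppression.
5. If no drive appears, test one integrated copy in a divergent isolate alongside an empty vector. Paralog screening misses unrelated suppressors, so a negative cross does not prove inactivity.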